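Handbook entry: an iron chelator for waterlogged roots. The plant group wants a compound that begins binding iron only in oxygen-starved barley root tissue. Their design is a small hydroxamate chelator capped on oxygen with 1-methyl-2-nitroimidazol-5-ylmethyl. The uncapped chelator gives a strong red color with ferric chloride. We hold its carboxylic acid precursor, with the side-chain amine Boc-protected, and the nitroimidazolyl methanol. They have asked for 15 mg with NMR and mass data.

The cap is the detail that decides this synthesis, because its O-substituted hydroxylamine is unstable. The usual alkoxyamine coupling, dependable for benzyl caps, is therefore a poor choice. Cap the hydroxamic acid directly.

1. Stir the precursor in dry THF with 1.5 equivalents of carbonyldiimidazole for an hour, then with 2 equivalents of hydroxylamine hydrochloride for 18 hours. Retain Boc so that the amine cannot compete later.
2. Prepare the chloride from the nitroimidazolyl methanol to supply the electrophile. Avoid all contact with this powerful alkylator.
3. Expose the hydroxamic acid to 1.0–1.1 equivalents of sodium hydride in dry DMF for 20 minutes at −5 °C. Add matching chloride and stir for 18 hours, letting it reach room temperature. Thermal runaway is possible, so use small batches and no heat. About 70–85% is plausible, but this scaffold needs its own test reaction.
4. Look for a 139 Da gain, no red ferric color, and an oxygen-bound methylene by carbon NMR. Mass alone cannot locate the cap.
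5. Free the amine with trifluoroacetic acid and triisopropylsilane in dichloromethane. Purify by HPLC, since uncapped chelator would also bind iron in aerated roots.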